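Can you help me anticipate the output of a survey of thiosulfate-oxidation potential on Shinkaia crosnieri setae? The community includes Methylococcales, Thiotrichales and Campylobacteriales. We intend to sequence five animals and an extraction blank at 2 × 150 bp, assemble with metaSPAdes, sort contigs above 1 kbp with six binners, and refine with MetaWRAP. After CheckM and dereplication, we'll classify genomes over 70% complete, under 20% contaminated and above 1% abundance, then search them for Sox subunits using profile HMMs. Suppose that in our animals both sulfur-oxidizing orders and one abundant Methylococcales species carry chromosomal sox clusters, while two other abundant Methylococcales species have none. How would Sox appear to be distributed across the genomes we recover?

Consider what happens to a sox cluster inside one of your Methylococcales cells. During ascent and dissection, the cell loses its vent fluid, experiences changes in pressure and temperature, and may alter transcription within minutes. Its chromosome, however, keeps the same genes. Distorting your survey would take substantial growth or lysis, as might occur over days in an aquarium. With ordinary prompt preservation, the potential you want to measure survives.

At extraction, that DNA mixes with DNA from neighbouring sulfur oxidizers and is broken into short pieces. Could a foreign sox contig then land in a methanotroph bin? It could, and a 20% contamination allowance would not stop it, especially as CheckM counts marker genes and can miss a stray operon. But sox sequences from different orders should usually be too divergent to co-assemble. The contig would then need to resemble the wrong genome in both composition and coverage, and survive refinement. Abundant organisms tend to give long contigs carrying their own flanking genes, so this is an occasional error, unlikely to make both negative species appear to carry a coherent cluster.

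The genuine cluster could instead be left out if closely related strains fragment the assembly. A genome just over 70% complete has an appreciable chance of lacking any given locus, but abundant species sampled across five animals give you several chances to recover it. Check the other bins of a species before calling it negative.

I would expect Sox genes in the Thiotrichales and Campylobacteriales genomes and in one abundant Methylococcales species, with no convincing cluster in the other two. An occasional subunit may be missing from a positive genome. Confirming that the methanotroph's sox genes sit beside Methylococcales genes, at matching coverage, would secure the reading that thiosulfate-oxidation potential spans both sulfur-oxidizing orders and only some of the methanotrophs.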